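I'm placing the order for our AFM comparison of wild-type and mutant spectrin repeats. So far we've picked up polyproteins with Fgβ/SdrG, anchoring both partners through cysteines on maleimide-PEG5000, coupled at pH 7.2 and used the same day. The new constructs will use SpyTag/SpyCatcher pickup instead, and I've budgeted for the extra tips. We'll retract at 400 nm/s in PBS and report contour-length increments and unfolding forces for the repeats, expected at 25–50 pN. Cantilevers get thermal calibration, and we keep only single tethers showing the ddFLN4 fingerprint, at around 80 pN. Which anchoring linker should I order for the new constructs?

The biggest change is that SpyTag and SpyCatcher form a covalent bond, so a pull can no longer end with the handle releasing. Something in the tether must break, possibly at the maleimide adduct or the surface attachment, and that uses up the molecule on the tip. You have budgeted for this. It would justify stronger anchoring if you were measuring the final rupture, but short-lived loading of these bonds generally requires around a nanonewton or more to break them. Your repeats and fingerprint will have unfolded long before then.

PEG also contributes its own elasticity. In water, its segments shift towards a longer conformation under tension, which distorts worm-like chain fits and can bias contour-length increments. That becomes troublesome mainly from about 100 pN upwards into the hundreds. At 25 to 50 pN the effect is small, and it is modest at the ddFLN4 peaks. The new handle does not raise the forces at which these domains unfold, so an elastin-like linker would buy you little. Changing linker length would also alter compliance, and hence loading rate at 400 nm/s, making your earlier measurements harder to compare.

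Maleimide could react with other groups, but pH 7.2 strongly favours thiols over amines, and standard SpyTag and SpyCatcher add no cysteines to compete with your anchor. The lysine that forms the isopeptide bond should therefore remain available. Thiol exchange is equally unimportant during same-day use in PBS with no free thiol.

Lastly, permanent pickup may leave broken fragments on the tip or occasionally capture two molecules. Those events cost you usable curves, but your selection for single tethers with the fingerprint already deals with them, and they should affect wild type and mutant alike.

Order maleimide-PEG5000 again and couple both partners as before. I am very confident it suits this comparison, because everything you intend to report happens in the same low-force range where it has already been serving you.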